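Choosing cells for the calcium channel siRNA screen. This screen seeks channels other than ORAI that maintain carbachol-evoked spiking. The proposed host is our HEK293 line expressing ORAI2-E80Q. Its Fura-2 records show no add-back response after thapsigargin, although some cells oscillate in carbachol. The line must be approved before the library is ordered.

1. Record carbachol oscillations beside ORAI triple knockouts in 2 mM Ca2+. This supplies a true zero, whereas a flat add-back can conceal enough influx to maintain spiking.
2. Apply 5 µM Gd3+ to both lines. If it stops the mutant's spikes without further affecting the knockouts, residual entry is the likely source.
3. Withhold approval if the mutant outlasts the knockouts, because the screen could simply be tracking leftover ORAI activity.
4. Repeat for every new host, because inhibition varies with cell type and the hidden influx is only inferred.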